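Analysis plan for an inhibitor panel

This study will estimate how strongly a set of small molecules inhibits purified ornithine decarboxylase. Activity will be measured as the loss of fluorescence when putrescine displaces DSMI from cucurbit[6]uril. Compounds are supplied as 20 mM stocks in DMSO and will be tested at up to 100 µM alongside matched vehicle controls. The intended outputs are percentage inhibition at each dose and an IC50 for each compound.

Only readings taken within a validated DMSO limit, provisionally 0.005%, will be analysed. The top dose brings 0.5% DMSO, about 70 mM, which outcompetes micromolar dye for cucurbit[6]uril despite binding weakly. The signal halves near 0.056%, and about a tenth would remain at the top dose. Normalising to vehicle would merely rescale that remnant and its noise.

1. We will establish the limit locally, since the provisional value rests on little evidence. DMSO will be titrated from zero to 0.5% against the complex and free dye. The window will be defined as fluorescence without putrescine minus fluorescence with saturating putrescine. We will use 10 mM Tris if it holds the pH.

2. Continuous recording will be reserved for aqueous stocks or doses within the limit. The supplied stocks deliver only 1 µM at 0.005%.

3. All other reactions will run without reporter. Timed aliquots will be diluted into it and read promptly. The minimum dilution equals the reaction's DMSO percentage divided by the limit, provisionally 100-fold.

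4. Standards matched for substrate and solvent will guide substrate concentration, enzyme amount and incubation time. At this dilution, 50 µM ornithine gives no more than 0.5 µM product. Raising substrate weakens apparent competitive inhibition, so it will be fixed across compounds. If sensitivity is inadequate, we will validate fluorogenic derivatisation with DAB instead.

5. A plate will be accepted only if enzyme-free vehicle and solvent-free wells show similar brightness and similar responses to added putrescine. Each compound will also be tested without enzyme. Traces that are low and flat from the outset will be flagged as suspected interference.

6. Inhibition will be calculated from initial product formation rates as 100 × (1 − compound rate/vehicle rate) and fitted against log dose. Vehicle and solvent-free reactions will also be compared, because the reporter's limit says nothing about the enzyme's solvent tolerance.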